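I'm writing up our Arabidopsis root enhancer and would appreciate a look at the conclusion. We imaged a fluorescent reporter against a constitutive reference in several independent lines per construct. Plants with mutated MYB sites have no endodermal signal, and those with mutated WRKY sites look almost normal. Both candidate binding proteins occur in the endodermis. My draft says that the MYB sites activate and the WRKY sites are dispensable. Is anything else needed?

You need one more construct, with the WRKY sites mutated in the already dark MYB mutant. The MYB sites could be shielding the enhancer from repression through the WRKY sites, whose effect would show only once that shield was gone. Image all four versions together against your reference. If endodermal fluorescence comes back in the double, describe the WRKY sites as repressive and the MYB sites as opposing them. If it does not, activation stays plausible but unproven. Knocking down the MYB protein cannot decide this, since both explanations predict darkness.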